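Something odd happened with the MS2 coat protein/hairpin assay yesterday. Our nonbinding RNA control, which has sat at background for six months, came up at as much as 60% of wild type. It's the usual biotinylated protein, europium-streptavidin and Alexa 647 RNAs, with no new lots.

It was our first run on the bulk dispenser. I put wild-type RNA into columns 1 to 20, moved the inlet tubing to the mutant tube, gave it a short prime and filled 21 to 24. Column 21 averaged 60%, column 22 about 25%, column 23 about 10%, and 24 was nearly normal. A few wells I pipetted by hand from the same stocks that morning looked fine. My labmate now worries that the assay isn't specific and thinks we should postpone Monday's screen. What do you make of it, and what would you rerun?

This looks like wild-type RNA carrying over in the dispenser. The signal falls by about 60% with each successive column, just as you would expect if the mutant solution were washing out the tubing after a short prime. A loss of specificity would affect all four columns similarly, and it would have appeared in your hand-pipetted wells too.

I would rerun one plate, using a fresh mutant aliquot because the inlet tubing may have contaminated yesterday's tube. Clean the lines with the manufacturer's recommended wash, then nuclease-free water and assay buffer. Dispense four columns of mutant first, followed by wild type. Then repeat yesterday's short prime into a separate, disposable portion of mutant and dispense four more columns. Include hand-pipetted wells of both RNAs, and read after the usual incubation.

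If the first mutant columns sit at background and the later ones reproduce the decay, you have shown carryover directly, which should satisfy your labmate. If the first columns also start high and fade, the lines still hold wild type, so clean them again or replace the cassette. Only if the fresh, hand-pipetted mutant is high would I revisit the reagents, starting with new dilutions and competition by unlabeled wild-type and mutant RNA.

For the screen, give the mutant its own cassette or add it with a multichannel pipette. If it has to share tubing, dispense it first, rinse the outside of the inlet, and flush with five to ten tubing volumes between reagents. You can check the flush by dispensing buffer into spare wells containing protein and europium-streptavidin, which should read at background. Don't use yesterday's control columns for normalization or Z′.

Provided the rerun gives your usual window and a Z′ above 0.5, keep Monday's date.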